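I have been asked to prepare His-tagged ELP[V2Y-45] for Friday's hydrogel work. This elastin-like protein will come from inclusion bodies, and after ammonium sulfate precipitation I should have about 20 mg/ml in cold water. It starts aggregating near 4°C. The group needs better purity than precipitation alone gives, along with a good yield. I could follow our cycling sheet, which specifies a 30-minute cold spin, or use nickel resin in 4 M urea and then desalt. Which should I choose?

A hasty run from the sheet would make cycling look less productive than it is, because that 30-minute spin can discard about a third of my protein. Calling it insoluble would be wrong too. Its transition extends over a range, and most of it stays in the cold supernatant.

The loss grows with spin time. I don't know how much reflects early aggregation and how much reflects the centrifuge warming the tubes, but a short, well-chilled run addresses both. For this construct, dropping to 2 minutes halves the loss, although I should confirm that on our machine.

I will pre-chill the rotor, spin for 2 minutes at 4°C and 17,000 g, and save the pellet. I will give a matched aliquot 30 minutes, check both temperatures, and compare volume-matched fractions on a gel, since the effect on purity isn't established. The supernatant then gets 30 minutes at room temperature and a full 20 minutes at 25°C and 17,000 g to collect the product.

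Nickel and desalting would give similar purity with slightly less protein, so I will cycle with the short cold spin.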